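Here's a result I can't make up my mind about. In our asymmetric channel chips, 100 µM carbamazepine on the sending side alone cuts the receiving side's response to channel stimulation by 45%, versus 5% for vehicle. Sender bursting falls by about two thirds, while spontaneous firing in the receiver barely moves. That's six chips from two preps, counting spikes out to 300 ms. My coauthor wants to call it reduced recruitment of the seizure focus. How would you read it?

I would first rule out carbamazepine acting on the axons you stimulate. A sodium channel blocker on the sending side may seep into the channels, even against a counterflow, and weaken the input. Stable spontaneous firing argues against substantial leakage into the receiver, but says little about those axons. Carbamazepine's block is partial and use dependent, though, so it may spare widely spaced pulses.

The other candidate is a reduced sender echo. Channel stimulation sends spikes backwards as well as forwards, even in asymmetric channels, and can trigger a sender burst that drives the receiver again within 300 ms. Your coauthor may therefore be right about recruitment, but losing the echo need not lower the pooled count.

Split the existing responses into early (roughly 3 to 20 ms) and late windows, and score each trial for an evoked sender burst.

- If the early response falls, suspect sodium channel block in the stimulated axons. Look for a smaller or delayed axonal volley.
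- If only the late response falls, tracking sender bursts that precede it, reduced recruitment fits. Trials without sender bursts should look similar before and after dosing.

To settle it, apply 10 µM NBQX and 50 µM D-AP5 to the sender alone, keeping the receiver's fluid level higher, then add carbamazepine. The blockers stop sender bursts but spare conduction, so if the echo explains the effect, they should mimic it and leave little for carbamazepine to do. If carbamazepine still cuts the response, suspect the axons.

For now, write that sender-side carbamazepine reduced sender bursting and evoked receiver firing. Add a third prep, show results by prep, and reserve "seizure focus" for a sender with demonstrated epileptiform activity.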